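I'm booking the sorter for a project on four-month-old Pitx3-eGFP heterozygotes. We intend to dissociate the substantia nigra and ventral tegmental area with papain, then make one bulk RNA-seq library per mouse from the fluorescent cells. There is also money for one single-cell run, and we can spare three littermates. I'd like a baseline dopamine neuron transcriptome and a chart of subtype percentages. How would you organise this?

Most people would start by putting every green cell into the bulk tube and reading the percentages off the single-cell clusters. Both can mislead. In this preparation, over half the sequenced cells can have little dopamine transporter (Dat, or Slc6a3), whereas tissue estimates are near one in ten. Around half of those sorted Dat-low cells show no Th or dopamine machinery, so a quarter of your tube could be the wrong cells.

First decide whether your baseline should cover all dopamine neurons or only Dat-high ones, because some true dopamine subtypes are Dat-low.

Do the single-cell run next. Annotate its clusters using Th, Slc6a3, Gad2 and Nxph4, and combine just the Th-expressing ones. That is a serviceable baseline, without being proven the best, but it leaves the percentages uncorrected.

Use the littermates for your chart. You could run in situ sequencing for subtype markers on 10 μm sections from four coronal midbrain levels. Dat-high neurons probably survive isolation badly, but tissue filtering may also miss Dat-low cells, so say how many cells you reject or cannot classify.

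Before committing to bulk libraries, put a sorted aliquot and littermate sections through identical Th and Slc6a3 mRNA staining. Count everything containing GFP protein, even cells with neither transcript. If the aliquot is much richer in Dat-low cells, isolation is implicated and the sections should supply your proportions. That would not tell you whether fragility, dissection, gating or transcript loss was responsible. If the shares agree, suspect differences between assays and trust these direct counts. Don't use my rough fractions to adjust bulk expression, where the effect is not established.

If hardly any sorted cells lack Th, pool them and report purity. If the aliquot is mixed, the first thing to try is requiring a Dat-Cre-driven red reporter alongside GFP. This narrows you to Dat-high cells and is unproven as a combined sort, so verify its purity and then sequence.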